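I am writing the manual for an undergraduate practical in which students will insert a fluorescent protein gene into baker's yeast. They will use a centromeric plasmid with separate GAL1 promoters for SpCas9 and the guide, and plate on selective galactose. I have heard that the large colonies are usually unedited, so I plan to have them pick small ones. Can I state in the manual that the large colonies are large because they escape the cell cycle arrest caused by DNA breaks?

Not as a fact. Escaping arrest is a plausible reason for their size, but so is being relieved of the burden of producing Cas9, and a cell without the nuclease would get both benefits.

You can be firm about why they are unedited. The two GAL1 promoters recombine, which deletes the Cas9 cassette and leaves a plasmid that still passes selection. Students who follow the usual habit of taking the biggest colony will find the insertion roughly one time in twenty. With a good guide, small colonies give it up to nine times in ten.

Have them confirm their picks by PCR across the target and sequence the positives, since a poor guide can leave even the small colonies unedited. Tell them too that a harmless insertion allows normal growth once the plasmid is lost.

For the manual, I would write: "Pick small colonies. Large ones are rarely edited because recombination has removed Cas9 from their plasmid. Their extra growth may reflect avoiding break-induced arrest or saving the cost of making Cas9."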